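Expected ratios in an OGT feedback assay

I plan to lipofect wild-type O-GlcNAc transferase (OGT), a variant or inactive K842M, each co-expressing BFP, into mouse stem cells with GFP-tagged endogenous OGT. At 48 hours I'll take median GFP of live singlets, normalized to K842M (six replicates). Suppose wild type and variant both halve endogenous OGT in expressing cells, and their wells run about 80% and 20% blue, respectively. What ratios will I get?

Your median covers all live singlets, so it mixes expressing cells at 0.5 with untransfected cells at 1.0. I'm taking K842M as 1.0 throughout.

The fourfold difference in transfected fraction matters a great deal here. With wild type, 80% of cells are suppressed, so the median falls around the 62nd percentile of the dim population. With the variant, only 20% are suppressed, so it falls around the 38th percentile of the unchanged population. Means would be 0.6 and 0.9, but medians sit closer to whichever population is in the majority. Normalizing to K842M cannot correct this, and replicates will simply reproduce it.

Slow OGT turnover or unequal expression per cell could also matter in principle, but your assumed halving at 48 hours already accounts for both.

Assuming roughly 30% cell-to-cell spread and subtracted autofluorescence, expect about 0.55 for wild type and 0.9 for the variant. The variant will look nearly inactive despite working equally well. Gate on BFP-positive cells, using the same blue intensity window for all three constructs, before taking the GFP median. Both ratios should then be about 0.5.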